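Can a perfectly matched control still mislead? Mutant and normal B cells placed in one mouse share an environment, yet vigorous mutants can hold back the normal cells' division. The distance between the populations then exaggerates the mutation's effect on the cells that carry it.

Two kidneys in one mouse are just as well matched. Blocking the outflow of one can nevertheless impair mitochondria in both, so their similarity conceals real damage. In each case, matching has been mistaken for evidence that the control is stable.

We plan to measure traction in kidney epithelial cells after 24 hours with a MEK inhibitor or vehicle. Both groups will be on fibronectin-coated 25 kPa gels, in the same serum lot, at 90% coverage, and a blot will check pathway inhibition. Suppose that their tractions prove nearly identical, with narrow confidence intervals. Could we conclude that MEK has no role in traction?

Equal coverage offers the same reassurance as a shared mouse, and says equally little about how the reference behaves. Here the influence to examine is sheet closure, since the groups cannot affect each other. For reasons still unknown, vehicle traction can start above that of inhibited cells at 80% coverage and finish below it at 100%, falling nearly threefold while theirs stays constant. The curves would then cross somewhere between. Evidence is sparse and the crossing point is unknown, but sampling near it would make an active drug seem inert.

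One matched coverage cannot exclude an effect that reverses. Measure both groups at 80%, 90% and complete closure, keeping these states separate and exposure equal. Plot absolute traction for each. If only the controls decline, and the treated curve is tightly estimated and above noise, conclude that inhibited cells lack the normal drop at confluence.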